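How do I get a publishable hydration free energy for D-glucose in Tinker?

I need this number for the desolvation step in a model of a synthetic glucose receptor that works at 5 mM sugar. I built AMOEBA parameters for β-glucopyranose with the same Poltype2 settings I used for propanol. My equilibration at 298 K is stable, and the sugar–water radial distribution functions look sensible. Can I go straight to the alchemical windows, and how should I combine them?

Running those files unchecked will probably give a value about 4–6 kcal/mol less negative than the commonly used experimental one. The usual workflow shrinks hydroxyl oxygen quadrupoles to 0.6–0.7 of their gas-phase size, a correction meant for small alcohols. Quadrupoles help represent lone pairs, so this weakens hydrogen bonding at all five glucose hydroxyls. Your distribution functions won't reveal it, because shell structure hardly responds.

1. Generate multipoles for both anomers in Poltype2. The expectations below assume grid-based distributed multipole analysis, so recheck them with any other scheme.
2. **Keep the oxygen quadrupoles at 100%.** This matters most. Compare your final parameters against the unscaled values, and if 0.7 was applied, divide every component of the affected quadrupoles by 0.7. Do likewise for 0.6. Add no hydrogen scaling. The ring oxygen makes very little difference.
3. Calculate the free energies of turning off electrostatics in vacuum (A), electrostatics in water (B), and van der Waals interactions in water (C). The hydration free energy is A − B − C.
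4. Use three replicates for error bars, as bootstrapping is overoptimistic.
5. Report 0.36 × ΔG(α) + 0.64 × ΔG(β). Expect β alone to be near −26 kcal/mol.
6. Validate other properties too. The usual reference of about −25.5 kcal/mol could be off by several kcal/mol because glucose has such a low vapor pressure. Look for about 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°) and donor lifetimes near 8 ps, although that lifetime is probably too long for α. Finite-size-corrected diffusion at 0.1 mol/kg should be near 6.6 × 10⁻¹⁰ m²/s.

Your 5 mM solution is safely dilute, but don't assume the benefit holds above about 0.5 mol/kg. In syrups, full quadrupoles roughly halve a diffusion coefficient that is already too low. Leave your propanol parameters scaled.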